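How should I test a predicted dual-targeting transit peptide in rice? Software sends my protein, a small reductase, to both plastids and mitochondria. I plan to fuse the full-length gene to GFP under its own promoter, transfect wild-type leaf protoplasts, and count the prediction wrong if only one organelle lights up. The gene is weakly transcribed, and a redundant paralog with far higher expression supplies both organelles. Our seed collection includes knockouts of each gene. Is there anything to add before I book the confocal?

That abundant, redundant paralog is the detail to plan around. In Arabidopsis leaf protoplasts, native-promoter BOLA1-GFP appears only in plastids, even with the laser high enough to saturate them. Knock out its better-expressed paralog BOLA4, or use a strong promoter, and it labels mitochondria too. Your rice pair may behave similarly, in which case your plan would reject a correct prediction.

The most useful addition is to transfect your construct into paralog-knockout protoplasts alongside wild type. As a second test, put a strong-promoter version into wild type. Include the tagged paralog as a positive control.

After 24 hours, stain with 200 nM MitoTracker Orange for 3 minutes and wash twice. Expose for the faint organelle, keep settings identical between genotypes, and set background from dye-only cells. Score overlap in single sections and record the fraction of positive cells.

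Report each organelle with the condition that revealed it. Mitochondrial signal under either intervention shows that the protein can get there, while calling that location normal requires evidence from purified wild-type mitochondria. Run all three conditions before you judge the prediction.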